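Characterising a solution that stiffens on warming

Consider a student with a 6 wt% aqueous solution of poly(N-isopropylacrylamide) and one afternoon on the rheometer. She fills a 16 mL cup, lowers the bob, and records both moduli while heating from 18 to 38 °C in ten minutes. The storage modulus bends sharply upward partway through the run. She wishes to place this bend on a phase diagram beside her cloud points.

One fast ramp cannot fix that point. Although intuition says that it will read high, it may read low, plausibly because the sensor trails the liquid. At her rate, a half-minute delay would subtract 1 °C. She should measure fresh portions at several rates from 0.2 to 2 °C/min and adopt the slow-rate plateau. Observations differ between laboratories, so this series must also establish the direction of her own error. The bend belongs on the diagram as a pre-gel onset, since chains can associate before the solution gels or clouds.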